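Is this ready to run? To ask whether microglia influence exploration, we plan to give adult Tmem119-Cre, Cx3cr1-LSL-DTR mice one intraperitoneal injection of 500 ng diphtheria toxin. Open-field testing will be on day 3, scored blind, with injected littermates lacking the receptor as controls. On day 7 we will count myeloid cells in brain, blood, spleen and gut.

Your injection reaches the whole body, while your evidence for selectivity will come from a few customary tissues. A genetic label that is faithful in one place can pick out quite different cells in another. Electrophysiologists meet this with the G42 mouse line, which marks rapidly firing neurons in neocortex but a slower population in olfactory cortex.

For your cross, the unexamined place is the lung. You could find the other organs intact and attribute reduced exploration to microglia, without knowing that a second population had gone. Whether that loss alters behaviour is unknown, and your design cannot tell.

Adult lung interstitial macrophages strongly express Tmem119 and Cx3cr1. A mere 50 ng, a tenth of your dose, depletes them within a day while sparing microglia. At that dose they are back to normal by day 7, so just adding lung to your final harvest could mislead you.

Run a pilot first. Look up both genes across organs and collect the candidates, lung included, alongside brain on days 1, 3 and 7 after 0, 50, 150 or 500 ng. Gate out alveolar macrophages before counting interstitial ones. Then add a low-dose behavioural group, confirming lung depletion and intact microglia at testing. If those mice also explore less, microglial loss is unlikely to be the whole explanation.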